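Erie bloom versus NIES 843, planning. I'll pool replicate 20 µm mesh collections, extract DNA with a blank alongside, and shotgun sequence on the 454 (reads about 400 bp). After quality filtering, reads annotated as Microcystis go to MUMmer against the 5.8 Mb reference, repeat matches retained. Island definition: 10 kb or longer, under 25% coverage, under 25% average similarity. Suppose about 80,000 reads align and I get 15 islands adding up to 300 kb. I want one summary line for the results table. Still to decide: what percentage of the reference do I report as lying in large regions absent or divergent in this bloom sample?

Let's start with what an island physically is: a stretch of reference onto which few of our reads align. Would we see any if the bloom were identical to NIES 843? We have 80,000 reads of about 400 bp, or 32 Mb, giving roughly 5.5-fold coverage. Random sampling then leaves about 0.4% of bases uncovered, in short gaps. A 10 kb stretch should attract about 140 reads, whereas covering under a quarter of it implies only about seven. Even several-fold unevenness in 454 coverage would hardly produce that, so thin sampling is not a credible source of 15 islands.

Next we ask whether the annotation step could discard reads that really match, especially from horizontally acquired genes. To create an island, it would have to lose nearly every read across 10 kb. With NIES 843 represented in the annotation database, as we would expect, close matches should generally be assigned to Microcystis. An occasional region shared with other cyanobacteria might be affected, but that is unlikely to shift the total much.

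Finally, what could hide an absence? Retained repeat matches let transposase reads from elsewhere cover a missing locus, and in a pooled bloom, strains carrying a region can cover for those lacking it. Both make our estimate conservative. They would matter if we claimed to measure all strain differences, but our claim concerns only large regions poorly represented across this sample, and “absent or divergent” fits what the alignment can tell us.

So we divide 300 kb by 5,800 kb and report about 5.2%. The table line can read: “Fifteen regions of at least 10 kb, totalling 300 kb (5.2% of the NIES 843 genome), were absent or divergent in the Erie bloom sample (under 25% coverage and under 25% average similarity).”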